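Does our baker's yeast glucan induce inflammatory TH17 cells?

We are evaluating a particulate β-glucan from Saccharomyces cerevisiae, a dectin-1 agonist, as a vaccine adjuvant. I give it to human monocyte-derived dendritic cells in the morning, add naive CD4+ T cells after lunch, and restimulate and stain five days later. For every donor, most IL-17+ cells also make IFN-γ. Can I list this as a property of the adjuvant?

Best answer: Double producers can arise when T cells start responding before dendritic cells have activated TGF-β, which restrains IFN-γ. After dectin-1 stimulation, activation takes many hours, so your schedule could bias every donor alike.

Using the same donors, compare 3 h and 48 h of glucan exposure before adding T cells. Give extra 3 h co-cultures active TGF-β1 (20 ng/ml). If both changes make double producers a minority of IL-17+ cells, timing probably explains your result. The evidence comes from curdlan and killed Candida, so measure your glucan's own time course with TGF-β reporter cells.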